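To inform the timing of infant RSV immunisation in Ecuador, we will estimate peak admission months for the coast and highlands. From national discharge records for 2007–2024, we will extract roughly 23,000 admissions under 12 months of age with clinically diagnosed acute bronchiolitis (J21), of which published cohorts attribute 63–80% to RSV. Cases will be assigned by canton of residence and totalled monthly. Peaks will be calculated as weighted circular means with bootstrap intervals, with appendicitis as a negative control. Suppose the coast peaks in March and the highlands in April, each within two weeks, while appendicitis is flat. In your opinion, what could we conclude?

My first question is whether bronchiolitis timing can stand in for RSV timing, since perhaps 20–37% of these admissions have other causes. Cases spread evenly through the year would weaken the peak without moving its circular mean. Even if a quarter of cases formed an equally sharp season three months away, I estimate a shift of roughly two to three weeks. With RSV in the majority, the broad season should survive.

I also wonder about pooling across the pandemic, which disrupted RSV circulation. Those few years would need to contribute many off-season cases to move an eighteen-year mean substantially. That seems unlikely, and dropping 2020–2022 would check it easily. Meanwhile, flat appendicitis counts argue against a general seasonal artefact in recording or hospital access.

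I would conclude that infant bronchiolitis admissions, and very probably RSV admissions, centre on March on the coast and April in the highlands. The highlands appear to lag by about a month, though I would bootstrap that difference directly before calling it precise. Protection needs to precede the rise, so I would read onset from the monthly curves and provisionally aim for infant antibody dosing by about January on the coast and February in the highlands, with maternal vaccination timed for babies born into those seasons.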